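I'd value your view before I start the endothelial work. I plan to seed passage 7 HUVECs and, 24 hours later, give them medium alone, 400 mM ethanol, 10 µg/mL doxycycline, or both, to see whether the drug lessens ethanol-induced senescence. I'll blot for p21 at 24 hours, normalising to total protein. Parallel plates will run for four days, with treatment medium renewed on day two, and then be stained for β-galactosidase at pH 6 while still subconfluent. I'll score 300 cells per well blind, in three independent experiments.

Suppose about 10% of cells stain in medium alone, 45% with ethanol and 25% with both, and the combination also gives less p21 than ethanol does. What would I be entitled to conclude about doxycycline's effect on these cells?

My first thought is the ethanol, because 400 mM is about 2.3% by volume and some will evaporate between medium changes. Could that create an apparent rescue? The combination wells would have to lose ethanol faster than the ethanol-only wells, and doxycycline at roughly 20 µM won't make that happen. With the same volumes and handling, both get the same declining exposure. It is a severe stress, well above blood levels from drinking, but the comparison is fair.

The staining should be interpretable too. Crowded cultures can turn blue without being senescent, but yours will be subconfluent and scored blind. A 10% baseline is reasonable at passage 7 and leaves plenty of room to see induction. Ethanol adds 35 percentage points, whereas the combination sits only 15 above medium alone, so the excess falls by a little over half. Your doxycycline-only wells will show whether the drug also shifts the baseline.

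Then there's p21, which reports on cell-cycle inhibition independently of the lysosomal enzyme. Seeing less at 24 hours, followed by fewer stained cells on day four, is the sequence I'd expect if fewer cells were entering senescence.

Provided the pattern holds across your three experiments, you can conclude that 10 µg/mL doxycycline partly attenuates ethanol-induced senescence in these HUVECs, as measured by p21 and β-galactosidase, reducing the stained fraction from about 45% to 25%.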